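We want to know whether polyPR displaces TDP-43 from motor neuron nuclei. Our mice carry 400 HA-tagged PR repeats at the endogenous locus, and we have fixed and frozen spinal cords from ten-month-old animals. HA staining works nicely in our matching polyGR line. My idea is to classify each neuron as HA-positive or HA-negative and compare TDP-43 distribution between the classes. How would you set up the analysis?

Compare TDP-43 between knock-in and wild-type animals, after confirming expression in your frozen cords. You may have no HA-positive class, because long, endogenously expressed polyPR can be invisible to both HA and PR antibodies in sections, even when polyGR stains well.

Measure transcripts by quantitative RT-PCR on sequence both lines share. Then run a PR sandwich immunoassay on tissue sonicated in RIPA with 2% SDS, against wild-type and polyGR controls. Evidence is limited, so pilot both stains, but classify individual neurons only if signal exceeds wild type. Unstained neurons may contain polyPR.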